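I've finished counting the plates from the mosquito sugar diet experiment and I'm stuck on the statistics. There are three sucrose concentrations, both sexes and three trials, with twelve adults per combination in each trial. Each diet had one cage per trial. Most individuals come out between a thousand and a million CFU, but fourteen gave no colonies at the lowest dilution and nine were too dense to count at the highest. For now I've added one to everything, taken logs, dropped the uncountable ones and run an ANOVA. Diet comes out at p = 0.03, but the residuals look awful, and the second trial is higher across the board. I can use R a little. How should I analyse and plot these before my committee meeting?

I would analyse log10 CFU with a censored mixed model, with trial as a block and cage as a random effect. Diet was applied to cages, so it has nine experimental units rather than 216, and your p = 0.03 is probably too optimistic.

1. Restore all the mosquitoes. Record the fourteen blanks as below the detection limit, meaning the load that one colony would represent. Record the nine dense plates as above your maximum countable number, scaled for dilution and volume. Dropping them removes your heaviest infections, while adding one puts the blanks artificially far below the rest.

2. Make one row per mosquito, with diet, sex, trial and a unique cage ID as factors. Enter the log10 count or relevant limit as y, and add a column called cen containing "left", "none" or "right".

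3. Using brms, fit `brm(y | cens(cen) ~ diet + sex + trial + (1 | cage), data = d)`. The trial term absorbs the higher second run, so keep those data. Add diet by sex if that was a planned question. Check that Rhat is at most 1.01, and raise adapt_delta to 0.99 if there are divergences.

4. Report diet differences with 95% credible intervals, raising ten to each value to give fold changes.

5. As a cross-check, take the median log count per sex in each cage, average the two, and run `anova(lm(y ~ trial + diet, data = cages))` on the nine values. Medians are unaffected by the limits provided fewer than half of a group lie beyond either one. If time is short, this alone is defensible for the meeting.

6. Plot individual points by diet on a log axis, with panels for trial, colours for sex and bars for medians. Draw both limits as dashed lines, with censored points as open symbols.

Show the committee the effect size and whether the diets rank the same in every trial. If the interval is wide, more cages will help more than extra mosquitoes per cage.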